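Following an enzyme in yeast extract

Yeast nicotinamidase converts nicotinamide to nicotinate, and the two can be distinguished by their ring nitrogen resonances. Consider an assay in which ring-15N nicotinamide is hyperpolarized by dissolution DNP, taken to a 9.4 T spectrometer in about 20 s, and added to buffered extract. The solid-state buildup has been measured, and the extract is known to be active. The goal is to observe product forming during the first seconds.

The assay depends chiefly on the pH during the journey. Dissolving in assay buffer seems reasonable, since the ring pKa is 3.35 and the neutral high-field T1 exceeds 10 s. At low field, however, T1 is estimated at only 2–3 s, and the surviving fraction, exp(−t/T1), falls to around a thousandth or less. Proton exchange is the suspected cause.

Lifetime continues to grow many pH units above the pKa, and at pH 12–13 the signal survives without a protective additive or transfer magnet. D2O is no substitute, as it leaves neutral transfer unrescued and can diminish T1 and polarization in base.

First, prepare a trehalose glass with 29 mM trityl and 0.5 mM gadolinium. Exclude base from this stock, because it generates nicotinate.

Next, dissolve with ordinary water containing 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, adjusted to pH 13. Confirm that the resulting solution is at pH 12–13, and transport it unchanged. Little hydrolyzes in so short a time.

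Because the enzyme needs near-neutral conditions, add pretitrated acid at the magnet, combine with extract and acquire immediately. Mix quickly and thoroughly. A few seconds of shaking in the stray field can consume most of the polarization, while incomplete mixing gives two resonances. Run an extract-free blank so that neither this splitting nor chemical hydrolysis is mistaken for enzyme activity.

Look for substrate near 300 ppm. Correct the blank's decay using 1/T1 = 1/T1obs + ln(cos α)/TR, for flip angle α and repetition time TR. In an alkaline thermal reference, also integrate the nicotinate that accumulates about 1.8 ppm upfield. If the liquid signal is missing, check pH first. If T1 is short, try more solvent.

This procedure rests on few measurements, and results elsewhere are mixed. Establish it with a pH series on your own instrument before using extract.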